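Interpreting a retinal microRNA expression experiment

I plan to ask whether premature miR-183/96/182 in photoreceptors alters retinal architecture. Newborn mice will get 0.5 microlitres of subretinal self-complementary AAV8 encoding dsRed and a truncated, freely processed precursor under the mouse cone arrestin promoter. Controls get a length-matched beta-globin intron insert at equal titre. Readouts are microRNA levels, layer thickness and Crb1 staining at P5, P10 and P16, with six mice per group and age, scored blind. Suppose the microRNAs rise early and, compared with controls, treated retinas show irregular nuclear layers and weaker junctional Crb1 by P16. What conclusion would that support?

Layer irregularity and junctional Crb1 staining report the integrity of the outer retina, including contacts between photoreceptors and Müller glia. Subretinal injection can disturb both, but the controls share the detachment, capsid dose and dsRed expression. If the microRNAs had no effect, the groups should look alike.

Promoter activity in Müller glia could misplace the origin of the phenotype, particularly since these cells express Crb1. However, it would need to deliver a repressive dose to a substantial share of them. Subretinal AAV8 with a cone arrestin promoter strongly favours photoreceptors, and episomes are diluted in dividing progenitors. Some rod expression would still be photoreceptor expression. Substantial glial expression is thus unlikely, and would be visible as radial dsRed-positive cells in the same sections.

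The control also lacks hairpins, so competition for the microRNA machinery deserves thought. This would require enough precursor to displace endogenous microRNAs broadly. Photoreceptors normally accommodate very large amounts of this cluster, making that a less likely explanation for a rise that mainly advances its timing.

The result would support the conclusion that premature, photoreceptor-directed miR-183/96/182 expression is sufficient to disturb retinal layering and reduce junctional Crb1 by P16. This fits a need for correctly timed accumulation of the cluster. It would not establish that Crb1 is a direct target or that its loss causes the disorganization, which would require target-site and rescue experiments.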